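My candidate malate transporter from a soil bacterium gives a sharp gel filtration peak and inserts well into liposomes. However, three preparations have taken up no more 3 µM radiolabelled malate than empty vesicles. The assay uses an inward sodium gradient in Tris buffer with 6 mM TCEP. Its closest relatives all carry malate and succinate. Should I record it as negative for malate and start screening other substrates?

Recording a negative now could assign the wrong function to a working malate transporter. All three preparations met the same 6 mM TCEP, and background counts are what you would see if it blocked the protein. Malate is recognised through two carboxylates, and TCEP offers three on flexible arms. Even a bulky, weakly binding molecule matters at thousands of times the substrate concentration.

Split your next preparation four ways: no reductant, 6 mM β-mercaptoethanol, 0.5 mM TCEP and 6 mM TCEP. Check the pH of each finished buffer, equalise sodium and potassium, and measure early uptake against empty vesicles. Activity in the first three would point to TCEP inhibition, and you could simply continue without it. If all four stay flat, verify the sodium gradient and then screen other substrates in TCEP-free buffer.

How TCEP binds is unknown, and the effect may not extend to every family member. To test for competition, raise malate at a partly inhibitory TCEP concentration and see whether the percentage inhibition falls.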